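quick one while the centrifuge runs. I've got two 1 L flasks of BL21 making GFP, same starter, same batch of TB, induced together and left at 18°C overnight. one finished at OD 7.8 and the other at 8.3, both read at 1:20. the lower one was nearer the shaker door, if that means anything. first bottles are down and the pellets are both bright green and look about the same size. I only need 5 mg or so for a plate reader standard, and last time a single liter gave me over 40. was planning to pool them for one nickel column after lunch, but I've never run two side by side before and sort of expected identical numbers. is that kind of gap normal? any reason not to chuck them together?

That gap is normal, so chuck them together. The readings differ by about 6%, and at 1:20 you measured 0.39 versus 0.415, which pipetting or ordinary flask variation easily covers. There's no need to blame the shaker door, and two bright green pellets of similar size tell you both expressed well.

Going by last time, you could have 80 mg or more, which may exceed what a small nickel column binds. If the flow-through turns green once the resin is loaded, that's probably just overflow, and you'll still have far more than 5 mg. If you'd rather lyse less this afternoon, process one liter and freeze the other pellet at -80°C as a spare.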